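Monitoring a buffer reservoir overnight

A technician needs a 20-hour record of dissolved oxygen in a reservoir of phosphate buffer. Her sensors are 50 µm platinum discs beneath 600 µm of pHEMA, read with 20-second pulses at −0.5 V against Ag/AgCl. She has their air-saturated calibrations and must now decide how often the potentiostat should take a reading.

Repeated pulsing can make such electrodes deliver more current at unchanged oxygen. Expect roughly two-thirds more after a day of 2-minute readings, against a few percent with hourly ones. Waiting for oxygen to diffuse back therefore does not ensure stability, and the total pulse count must be limited.

Make the interval at least kT/E, where k is about 0.1% per pulse, T is the duration and E is the acceptable percentage drift. Allowing 3% over 1,200 minutes gives 40 minutes. Because k rests on little evidence, check it at constant oxygen in protein-free buffer.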